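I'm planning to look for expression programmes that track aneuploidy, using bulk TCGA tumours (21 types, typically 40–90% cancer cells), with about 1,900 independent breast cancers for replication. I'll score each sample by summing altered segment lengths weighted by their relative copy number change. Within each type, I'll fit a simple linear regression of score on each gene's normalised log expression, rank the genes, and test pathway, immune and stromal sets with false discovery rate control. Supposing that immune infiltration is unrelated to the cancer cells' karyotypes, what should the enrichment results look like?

Bulk copy number measurements average cancer cells with diploid immune and stromal cells, so relative changes shrink as purity falls. A single-copy gain on a diploid background reads as 2.9 copies at 90% purity but 2.4 at 40%. Because your score is weighted by amplitude, the same karyotype can score more than twice as high in a purer sample. Those same normal cells supply most of the immune and stromal transcripts, so heavily infiltrated tumours will have both lower scores and higher expression of these genes.

You should therefore expect strong negative enrichment of immune and stromal sets across many tumour types, even with no biological link to karyotype. Genes expressed mainly by cancer cells will tend to shift positively, alongside any real signal. False discovery rate control will not remove this bias, and the breast cohort will probably reproduce it.

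Calculate the score from purity- and ploidy-corrected copy number, and include DNA-based purity as a covariate. The spurious immune depletion should then largely disappear.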